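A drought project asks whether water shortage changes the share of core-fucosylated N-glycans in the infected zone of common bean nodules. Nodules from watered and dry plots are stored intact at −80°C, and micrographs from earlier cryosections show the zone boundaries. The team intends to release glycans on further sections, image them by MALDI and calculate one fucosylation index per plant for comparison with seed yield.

The index is F = (summed core-fucosylated glycan intensity) / (summed intensity of all annotated N-glycans). Each intensity is roughly abundance × fraction retained × fraction accessible × fraction cleaved × detection response. If any fraction approaches zero, both sums vanish into noise, and normalization cannot rescue F. The preparation follows from protecting each term.

**Retention calls for formalin and paraffin.** Unfixed nodule cryosections can give no N-glycans, plausibly through poor retention or access. Therefore, crosslink the stored nodules in 10% formalin for 24 hours and wash them under cold running water for 30 minutes. Dehydrate in 70% and then 80% ethanol, an hour apiece. Continue through 95% ethanol, absolute ethanol, xylene and 60°C paraffin, each as a 60-minute bath followed by a 90-minute bath. Embed, and put 7 µm sections from both treatments on one indium tin oxide slide.

**Access calls for dewaxing and retrieval.** Heat for one hour at 60°C, immerse twice in xylene for three minutes, descend through graded ethanol to water, and steam in citraconic buffer near pH 3 for 30 minutes.

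**Cleavage calls for acid.** PNGase H+ releases even core α1,3-fucosylated glycans, but its optimum is near pH 2.6. Desiccate directly, with no water exchange. Apply about 100 U/mL in 15 passes at 25 µL/min, then hold humid at 37°C for two hours.

**Detection calls for matrix and careful annotation.** Spray CHCA (7 mg/mL in 50% acetonitrile, 0.1% trifluoroacetic acid) and record positive ions at 50 µm. Accept sodium adducts within 3 ppm, excluding sialylated, hexose-only and off-tissue matches.

This mechanism is untested and laboratories' findings are mixed. Before computing F, check a pilot for xylosylated and core-fucosylated glycans and signal-free cracks. A nearly empty list should send you back to fixation, retrieval and pH.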